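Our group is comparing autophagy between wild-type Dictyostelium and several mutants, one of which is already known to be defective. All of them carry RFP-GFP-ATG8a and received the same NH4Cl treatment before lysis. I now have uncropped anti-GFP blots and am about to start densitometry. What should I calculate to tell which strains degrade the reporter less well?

The usual choice is free GFP at 27 kDa, but here it could read near zero throughout and mask the defects. Tandem reporters can shed ATG8a and leave RFP-GFP intact, making the band around 54 kDa the product to measure. Subtract background, then divide its intensity by the combined intensity of the 54 kDa and full-length 70 kDa bands. Lower values suggest less degradation. This pattern may not hold for every construct, so check that anti-RFP recognises the product and that your known defective strain makes less of it.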